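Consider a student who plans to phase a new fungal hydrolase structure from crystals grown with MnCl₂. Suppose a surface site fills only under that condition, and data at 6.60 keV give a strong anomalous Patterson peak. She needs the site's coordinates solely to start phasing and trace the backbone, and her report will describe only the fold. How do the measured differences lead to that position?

The peak serves only to supply coordinates. Possible unadded zinc at a manganese-dependent site matters when a conclusion names the element, and hers will not.

Anomalous scattering makes Friedel mates differ by ΔF ≈ 2F″ sin θ, where F″ is the site's anomalous amplitude and θ is the phase difference between the whole structure and the site. Squaring gives ΔF² ≈ 2F″² − 2F″² cos 2θ. The second term acts as noise, so a Patterson map of ΔF² shows vectors between symmetry-related sites. The element affects their heights but leaves their positions unchanged. She should solve for the coordinates, phase and trace as usual.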